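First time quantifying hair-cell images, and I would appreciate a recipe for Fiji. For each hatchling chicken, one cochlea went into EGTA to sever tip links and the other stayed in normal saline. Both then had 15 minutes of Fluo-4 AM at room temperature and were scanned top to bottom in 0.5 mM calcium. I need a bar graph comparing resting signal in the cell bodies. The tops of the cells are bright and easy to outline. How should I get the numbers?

Take your numbers from the bottom half of each cell body. The bright top is crowded with mitochondria and endocytic vesicles that apparently retain the indicator. It stays fluorescent once the links are gone, so outlining it may show no treatment effect. Your loading conditions reduce that retention without abolishing it.

Outlining the entire soma also shrinks the effect. The measured treated/control ratio equals f + (1 − f)r, where f is the trapped share of control signal and r is the cytosolic ratio. A half-trapped signal turns a true halving into a fall of one quarter.

1. Look for clipped pixels in the somata. Saturated images need reacquiring at lower exposure.
2. Use Reslice along the long axis of the cells to obtain side views.
3. Run Plot Profile from bundle to base on several cells from each ear. Note the depth where the speckled zone finishes.
4. Draw a rectangle whose top is halfway down the soma and whose bottom lies just inside the basal end. If speckles enter it, move the top down according to the same rule in both ears.
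5. Skip extremely bright cells that are leaving the epithelium, and any with splayed bundles. Keep dim bundles of normal shape, as the treatment itself darkens them.
6. Record integrated density if all rectangles match in size, or mean gray value if they vary. Keep bundle measurements separate.
7. Divide by the mean of that bird's saline ear, and graph those ratios.

Your EGTA bar should be around half the control height, with considerable scatter among individual cells. Although the base is far from the bundle, it responds, probably because hyperpolarization closes its voltage-gated calcium channels. If only the bundles dim, search your rectangles for speckles again. Label the axis as relative fluorescence, because these are not calibrated concentrations.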